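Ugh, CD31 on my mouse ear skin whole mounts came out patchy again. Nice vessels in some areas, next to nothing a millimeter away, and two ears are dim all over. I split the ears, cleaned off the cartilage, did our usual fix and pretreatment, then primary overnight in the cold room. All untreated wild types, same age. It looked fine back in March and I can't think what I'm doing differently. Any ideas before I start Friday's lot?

Patchiness on that scale usually means uneven antibody access, most likely from leftover cartilage or connective tissue. Clean the dermal face under a dissecting scope, keeping it wet. Next suspect folded or stuck ears, so rock each half submerged in its own well.

The uniformly dim ears could reflect overfixation or aging reagents. Use fresh 4% PFA for one hour, block with 5% serum and fresh 0.3% Triton, and give the primary 48 hours in that buffer. Check whether any lots changed since March. If your pretreatment includes a protease, try half an ear without it, since digestion may be damaging the epitope.

Before Friday, inspect the blank patches in brightfield. If they're thicker, clean and restain one ear, since recovery would point to access. If they're clean, compare old and new antibody on halves of one ear. Goat polyclonal anti-CD31 is a forgiving fallback.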